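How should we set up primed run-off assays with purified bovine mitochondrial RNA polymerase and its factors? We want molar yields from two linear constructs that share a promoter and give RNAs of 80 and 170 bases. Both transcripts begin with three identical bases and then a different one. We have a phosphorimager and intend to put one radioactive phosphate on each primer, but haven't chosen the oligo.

Best answer: People often worry that longer RNA gives more signal, but one label per molecule takes care of that.

The harder part is starting synthesis on a repeat with only a few bases of primer. Several designs will match the template, and the one that looks most firmly placed needn't be the one the polymerase uses well. Since you will count only primed RNA, a poor choice would make both constructs seem less active than they are.

The human light-strand promoter has the same sort of start, and there the answer is the 5′-phosphorylated +1 to +3 trinucleotide, despite its being a homopolymer. It is the dinucleotide that slips or makes a dead end, and the trimer anchored on +4 primes poorly. With the cause unknown, that makes +1 to +3 your leading candidate, still to be validated for the bovine enzyme.

Run three reactions with it. Supply only the repeated nucleotide in one, where a ladder would reveal slippage. Supply only the +4 nucleotide in another, which should efficiently add a single base. Give the last all four NTPs and look for the correct run-off on a denaturing gel. If it passes, titrate it until yield plateaus and keep it in excess over product.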